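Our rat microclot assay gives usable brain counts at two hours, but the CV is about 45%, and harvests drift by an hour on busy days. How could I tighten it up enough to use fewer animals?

Fix the harvest time first. Microclots are probably still being cleared at two hours, so an hour's drift can change the count substantially. Give each rat its own perfusion time, aim for 120 ± 5 minutes, and stagger injections by your slowest surgery or perfusion, often 30 to 45 minutes. On busy days, assign a second person to harvests or book fewer rats. Before using any more animals, plot your existing log counts against actual harvest time and by clot batch and surgeon to see which matters most.

Delivery is the next likely source. Mix 1,000 to 2,000 similarly sized fluorescent microspheres of another color into each dose and report clots per bead. The beads don't dissolve, so the ratio corrects for much of the variation in injection and sampling, though not for timing. Check in five or six rats that it really lowers the CV. Use one sieved, counted clot batch of consistent age, precoat the line with 1% BSA, resuspend immediately before loading, and inject a fixed volume over a fixed time, such as 200 µL over a minute. Hold body temperature at 37 °C and keep anesthesia duration consistent.

Then check the counting. Take evenly spaced sections from a random start and count blind, aiming for at least 200 clots per brain, which puts random counting error near 7%. If odd and even sections disagree badly, count more sections.

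Balance groups within each day, include day in the analysis, and define failed injections in advance from the bead count. If timing still can't be held, record it and use it as a covariate. If you only need to measure lodging, harvest at 10 minutes instead, straight from the same anesthetic.

Animal numbers scale with the square of the CV. Detecting a 30% difference with 80% power at the 5% level takes about 36 rats per group now, 17 at a CV of 30%, and 12 at 25%.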